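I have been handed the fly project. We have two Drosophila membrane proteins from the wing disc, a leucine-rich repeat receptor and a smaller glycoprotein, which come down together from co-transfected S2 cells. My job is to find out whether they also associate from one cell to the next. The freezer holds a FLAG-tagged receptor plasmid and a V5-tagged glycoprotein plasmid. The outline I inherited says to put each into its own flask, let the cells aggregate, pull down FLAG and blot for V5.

What would a blank lane mean? The receptor might need glycoprotein in its own membrane before it can hold a copy from next door. Separate flasks would remove that requirement's key ingredient, and every repeat would be equally blank. Evidence for such behaviour is slim, but I can test it directly.

First I'll check whether receptor-positive disc cells make any glycoprotein, and whether S2 cells do. Then I need a Myc version, tagged on the cytoplasmic side away from binding motifs.

The essential addition is **receptor plus Myc-glycoprotein cells, mixed with V5-glycoprotein cells**. V5 must never enter the receptor transfection. That makes V5 on the FLAG beads my readout for the neighbour's copy, whereas Myc could come from either arrangement.

I'll run the inherited mix alongside at matched expression. I'll also omit receptor to check background, replace the V5 plasmid with empty vector to check cross-reactivity, and pool separately prepared lysates to check association after lysis.

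If V5 per recovered receptor exceeds the controls only with Myc-glycoprotein present, that supports a complex between cells that needs glycoprotein on both sides. It won't prove direct binding.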